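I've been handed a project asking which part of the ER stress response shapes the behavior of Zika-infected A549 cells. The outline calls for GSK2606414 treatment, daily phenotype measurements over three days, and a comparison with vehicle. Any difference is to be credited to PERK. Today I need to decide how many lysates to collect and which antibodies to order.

Could I manage with one early harvest? No, because I should expect a partial loss of IRE1α phosphorylation at 48 and 72 hours that is absent at 24. ATF4 and spliced XBP1 won't reveal it, as they fade before sensor phosphorylation does. So I need daily drug and vehicle lysates, each blotted for PERK, phospho-IRE1α and total IRE1α. The evidence is slim, and my own phospho/total ratios will test it. I can't count on titration, which hasn't separated these effects. If both sensors are dampened, I'll report that and test attribution by depleting PERK.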